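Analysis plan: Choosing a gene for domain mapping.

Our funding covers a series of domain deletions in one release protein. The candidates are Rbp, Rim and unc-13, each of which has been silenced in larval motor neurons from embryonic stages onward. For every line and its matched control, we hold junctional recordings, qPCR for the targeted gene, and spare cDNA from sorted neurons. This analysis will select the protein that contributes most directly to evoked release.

The natural first move is to rank the lines by release lost relative to knockdown achieved. That assumes each hairpin lowers only one gene. However, Rbp RNAi can approximately halve unc-13 mRNA and reduce cac and Rim, leaving Unc-13A protein almost as scarce as direct silencing would. Rbp could thus rank highly through another candidate's loss, even without predicted off-targets.

Before ranking, we will measure Rbp, unc-13, Rim and cac in every line as primary outcomes. Relative expression will be E^(control Ct − knockdown Ct), with E the per-cycle amplification factor, divided by the geometric mean of the same quantity for αTub84B and EF1α. Replication will be sufficient to resolve a 30–50% decrease. We will test each direction separately, because coupling can be one-way and the evidence for it is limited.

A partner will count as preserved only if its confidence interval excludes a meaningful decline. Decreases will be checked by staining at Brp-marked active zones. Lines with partner loss will be labelled combined perturbations and ranked only after partner restoration or a perturbation that spares the partner.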